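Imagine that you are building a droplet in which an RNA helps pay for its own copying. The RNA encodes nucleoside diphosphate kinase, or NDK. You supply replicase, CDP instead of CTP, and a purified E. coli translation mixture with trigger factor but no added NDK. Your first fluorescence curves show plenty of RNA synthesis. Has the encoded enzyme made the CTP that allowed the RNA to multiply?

If you say yes now, you may be crediting the gene with work done by a contaminant. One part in a thousand of a micromolar ingredient is nanomolar, and that much host NDK can mask gene dependence.

Your most useful move is to leave trigger factor out along with NDK. This chaperone can keep high NDK activity despite rigorous repurification. We don't know why, but translation can manage without it. Should your product need it, insist on a demonstrably clean batch.

Next, examine every ingredient, both before and after cleaning. Give it two hours at 37°C, at twice working strength, with 2.5 mM ADP and 1.25 mM CTP. Your buffer is 100 mM HEPES-KOH at pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Detect ATP by fluorescence, and also run it without CTP, since myokinase converts ADP unaided.

Send the remaining tagged proteins over two stringent affinity columns. Try high salt with nonionic detergent, and let the assay guide you.

For ribosomes, start from 20 mM HEPES-KOH at pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute them twentyfold in this buffer supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Centrifuge at 150,000 g, at 4°C, for two hours. Rinse and dissolve in the starting buffer with 30 mM KCl. Do that twice. Then dilute tenfold in low-salt buffer and reconcentrate on a 30 kDa filter, three times.

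Now compare your assembled system against a blank and NDK at 1.6 and 16 nM, and show that adding NDK mRNA stimulates replication. Check yield and expect some loss, keeping less purified mixture for gels.

All this reflects one laboratory's experience, and other washes might serve equally well. Whether creatine kinase or myokinase must go remains open, so measure background CTP production with and without each.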